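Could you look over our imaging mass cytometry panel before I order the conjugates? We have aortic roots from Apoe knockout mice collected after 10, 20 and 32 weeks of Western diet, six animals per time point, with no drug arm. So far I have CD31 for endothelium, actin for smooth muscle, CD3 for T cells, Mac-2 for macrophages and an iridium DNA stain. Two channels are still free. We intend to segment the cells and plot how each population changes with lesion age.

Give one free channel to CD68 and define your macrophages with it. As a plaque ages, more of its macrophages lack Mac-2 (galectin-3), and by your last time point these could be the majority. Your present panel could draw a plateau or a decline while macrophages are still accumulating, however accurate the segmentation.

Keep Mac-2, segment whole plaques, and plot two curves from per-mouse values. The first, CD68-positive cells, tracks abundance. The second, cells with both markers divided by all CD68-positive cells, tracks how the population changes in character.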